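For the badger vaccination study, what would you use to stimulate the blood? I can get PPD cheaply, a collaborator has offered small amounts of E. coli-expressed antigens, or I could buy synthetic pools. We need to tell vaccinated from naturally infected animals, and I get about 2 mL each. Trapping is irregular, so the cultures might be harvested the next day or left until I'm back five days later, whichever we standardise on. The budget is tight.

I'd buy synthetic ESAT-6 and CFP-10 peptide pools and harvest the next day. BCG lacks both antigens, so a response points to infection, whereas PPD responses can follow either infection or vaccination. A few milligrams go a long way, so ask for a small-scale synthesis and combine them into one cocktail.

Run five conditions: medium with matched DMSO, the cocktail at about 2 to 5 µg/mL per peptide, bovine and avian PPD at about 30 µg/mL each, and pokeweed mitogen at 5 µg/mL. Duplicates of 150 µL heparinised blood use 1.5 mL. Start within about eight hours of bleeding, incubate at 37°C for 16 to 24 hours, and freeze the plasma for a badger-reactive IFN-gamma ELISA.

A cocktail response suggests infection, while a bovine-biased PPD response alone fits vaccination. However, the peptides miss some infected animals, so microchip at vaccination and save spare plasma for MPB83 serology. Handle all blood as potentially containing M. bovis.

The free proteins are a reasonable fallback if they're the same antigens, endotoxin-depleted and checked in uninfected badgers, since E. coli contaminants can give false positives.

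If next-day harvesting is impractical, five days needs blood diluted 1:5 to 1:10 and fresh cut-offs, and I'd favour the proteins then, at about 5 µg/mL. Peptides can give little IFN-gamma in week-long human blood cultures, probably because they degrade. This varies between labs and may not apply to badgers, so first compare both formats at five days in known infected animals. Asking someone local to spin and freeze the plasma would be easier.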